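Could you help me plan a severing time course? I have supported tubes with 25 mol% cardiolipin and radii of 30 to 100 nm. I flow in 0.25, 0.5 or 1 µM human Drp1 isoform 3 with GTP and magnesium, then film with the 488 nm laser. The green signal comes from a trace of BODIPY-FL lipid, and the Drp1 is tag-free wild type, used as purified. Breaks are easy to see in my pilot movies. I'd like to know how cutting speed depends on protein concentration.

You can go straight to counting breaks. Green fluorescence calls for additional protein controls when the fluorophore is attached to Drp1, because a damaged conjugate can go unnoticed while unlabeled protein severs the tubes. Your BODIPY is on a lipid, so there is no modified Drp1 to qualify.

Use a fresh chamber for every concentration, keeping temperature, flow and illumination constant and GTP at 1 mM. Record a few frames beforehand to estimate radii, and define time zero as the moment the solution reaches the field.

For each tube, note the time of its first break. Keep tubes that never break in the analysis as intact through the end of the movie. Plot the fraction still intact against time, and compare concentrations within the same radius range. Repeat with independently prepared membranes.

Your cardiolipin level and tube sizes should both permit fission without adaptors. Experience differs from lab to lab, however, so check that cutting is reproducible at 1 µM, and include a chamber without GTP to measure background breakage.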